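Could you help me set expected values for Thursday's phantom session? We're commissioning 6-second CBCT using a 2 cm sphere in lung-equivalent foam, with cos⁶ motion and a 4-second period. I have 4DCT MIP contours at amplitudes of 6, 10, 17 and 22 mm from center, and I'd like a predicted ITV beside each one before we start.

Each projection records the sphere at one instant, usually near exhale. With long travel, the remaining positions become too faint to contour, so expect a sudden drop followed by a plateau.

For 6 and 10 mm, copy your MIP volumes. For both 17 and 22 mm, write 1.2 × πd³/6, about 5 cc for your diameter and roughly a third of the MIP. Those two contours won't represent the true ITV.

The cutoff is known only roughly, from one scanner model, so add 1 mm steps between 10 and 15 mm instead of interpolating.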